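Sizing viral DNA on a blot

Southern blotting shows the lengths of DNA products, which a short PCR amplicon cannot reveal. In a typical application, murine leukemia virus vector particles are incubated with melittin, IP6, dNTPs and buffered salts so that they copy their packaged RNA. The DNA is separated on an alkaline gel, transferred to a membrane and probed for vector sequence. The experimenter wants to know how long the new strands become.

Add neutralized ATP to a final 6.7 mM before starting the incubation. Without millimolar ribonucleotide, total synthesis is poor and strands of roughly 1.5 kb all but vanish. A longer exposure cannot reveal DNA that was never made. CTP at the same concentration is an alternative, whereas GTP, UTP and surplus IP6 preserve cores while leaving synthesis impaired.

Complete the reaction with 75 mM NaCl, 3.3 mM MgCl₂, 25 mM Tris at pH 7.4, 6.25 µg/mL melittin and 40 µM IP6, together with 80 µM dTTP, 60 µM dCTP, 52 µM dATP and 46 µM dGTP. Remove plasmid from the particles beforehand with DNase, and inactivate it. Allow 10 hours at 37 °C, then purify the DNA and load equal particle equivalents beside size markers.

Choose conditions by the amount of long DNA, since core recovery does not predict it. Reserve one lane for a reaction lacking ATP, because this unexplained dependence may differ in other buffers or retroviruses.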